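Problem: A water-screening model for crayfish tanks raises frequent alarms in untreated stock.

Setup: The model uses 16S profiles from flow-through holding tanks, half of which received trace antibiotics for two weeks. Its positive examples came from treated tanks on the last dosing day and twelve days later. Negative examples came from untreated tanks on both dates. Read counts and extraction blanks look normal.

Half the positives were collected after twelve days of flushing. In fish tanks, water can resemble controls within a week although skin remains altered, so those examples may teach the model to flag normal water. Evidence is limited, so test the timing for crayfish. For each date, compare training tanks with same-day controls using equal-depth Bray–Curtis distances and PERMANOVA. Keep positive labels only where treated-to-control distances clearly exceed those among controls. Relabel control-like sets “no detectable disturbance”, omit ambiguous ones, retrain, and recheck false alarms on held-out tanks.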